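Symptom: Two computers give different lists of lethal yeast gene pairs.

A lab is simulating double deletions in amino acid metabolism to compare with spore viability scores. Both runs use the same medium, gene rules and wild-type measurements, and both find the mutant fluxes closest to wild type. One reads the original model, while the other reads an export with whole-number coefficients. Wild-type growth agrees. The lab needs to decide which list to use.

Likely cause: Clearing fractions multiplies a reaction by some factor and divides its flux by that factor. This reweights any sum of absolute or squared flux differences, enough to change lethality. Neither list has a better claim to be correct.

Remedy: Recompute both using metabolite turnover, which the export leaves untouched. Convert reversible reactions and their reference values to pairs of nonnegative fluxes. For each intracellular metabolite, including cofactors, let tₘ be the sum of coefficient × flux over its producing reactions. Minimize Σ(pₘ + nₘ), requiring tₘ(mutant) − pₘ + nₘ = tₘ(wild type) and pₘ, nₘ ≥ 0. Retain steady state and bounds, and close the disabled reactions. The biomass flux gives growth.

Verification: The files should now give equal optimal distances. If they do not, check that bounds and reference fluxes were divided by the export's factors. If only growth differs, minimize and maximize it at that distance to reveal ties.

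Remaining limits: Agreement does not establish accuracy, for which evidence is sparse. Run growth maximization alongside, compare both with the spores, and expect most real interactions to go undetected.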